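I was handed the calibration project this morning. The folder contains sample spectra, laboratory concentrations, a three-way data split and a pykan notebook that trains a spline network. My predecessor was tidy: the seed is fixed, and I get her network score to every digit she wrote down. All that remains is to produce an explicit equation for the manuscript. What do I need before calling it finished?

Matching her score only clears the network. Turning splines into symbols can still succeed or collapse under the same seed. So I need about ten seeds, plus six or so reruns each of at least three, covering the worst and the manuscript's, with and without restarting Python. I'll keep each equation immediately, since rerunning might not bring it back. I'll measure fidelity as validation R² against the network's own predictions, provisionally fail anything under 0.5, and check real accuracy as well. Training with Chebyshev edges would let me skip conversion altogether.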